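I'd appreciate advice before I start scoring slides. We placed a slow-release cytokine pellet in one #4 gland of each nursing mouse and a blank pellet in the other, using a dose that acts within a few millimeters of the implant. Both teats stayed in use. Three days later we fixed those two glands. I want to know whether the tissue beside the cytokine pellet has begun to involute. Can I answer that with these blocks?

You can. You would need thoracic #3 as well if you were tracing a dam's failure to feed her litter, because it can involute while #4 tests negative. Your pellet acts locally, and you already hold the tissue in question.

Score fields at matched distances from the active and blank pellets, blind to treatment. Look for alveolar loss together with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. Analyze one paired difference per mouse for each measure, and report the outcome as a local response in #4.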